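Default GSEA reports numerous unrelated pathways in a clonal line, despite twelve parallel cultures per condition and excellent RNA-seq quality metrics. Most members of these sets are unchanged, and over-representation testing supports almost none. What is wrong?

The likeliest cause is default phenotype permutation combined with weighted scoring. With tight replicates (low dispersion), signal-to-noise grows with read count, so a few abundant, responsive genes can carry otherwise unchanged sets. Shuffling labels erases those extremes, making the null too lenient even with twelve cultures.

1. Check edgeR dispersions and plot signal-to-noise against mean count, looking for steadily widening spread. Inspect the leading edges. A few recurring high-count genes causing abrupt jumps support this explanation.
2. Run several hundred random sets of expressed genes. Essentially none should pass FDR 0.05.
3. Remove unexpressed genes and rerun preranked (gene set permutation), then with classic (unweighted) scoring. Use FDR 0.05 rather than 0.25, and favor pathways surviving both. Both ignore gene correlation, so cross-check with camera.

If random sets behave under the defaults and the hits persist, look for overlapping sets or small coordinated shifts, which over-representation misses. Judge those by their fold changes.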